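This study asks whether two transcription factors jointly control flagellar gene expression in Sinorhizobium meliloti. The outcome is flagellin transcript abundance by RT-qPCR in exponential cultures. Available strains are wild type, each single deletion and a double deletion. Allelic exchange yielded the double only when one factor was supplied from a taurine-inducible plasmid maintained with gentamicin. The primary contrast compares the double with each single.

Because difficult construction does not establish lethality, and uninduced expression could shrink the contrast, we will first attempt plasmid curing. Cultures will be passaged without gentamicin or taurine, and sensitive clones verified by PCR. Parent, intermediate and cured genomes will be sequenced. Additionally mutated genes will be restored to test growth and disrupted alone to test transcripts. Expression and growth will be compared among plasmid-free strains without either additive. Depletion, with residual protein quantified, is reserved for mutant-specific plasmid retention, severe sickness or suppressor dependence.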